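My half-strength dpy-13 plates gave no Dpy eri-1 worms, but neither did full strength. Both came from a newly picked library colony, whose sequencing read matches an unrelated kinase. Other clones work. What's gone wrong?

You have the wrong clone. The read says that colony carries a kinase insert, so neither set of plates delivered dpy-13 dsRNA, and the result tells you nothing about dose. With other clones working, there is no reason to suspect the worms or plates.

The likeliest explanation is a picking error or a mixed well, followed by a misannotated library well. Look up the kinase clone's address: a neighboring well suggests a slip or carryover, while a mirrored position or another plate number suggests a rotated or wrong plate.

1. Recheck the dpy-13 coordinates and plate orientation, then streak that well on LB with ampicillin and tetracycline.
2. Sequence four to six separate colonies. If some are dpy-13, keep one and freeze a glycerol stock from the very culture you sequenced.
3. If all are wrong, borrow a verified clone, try the other feeding library, or clone 500 to 1,000 bp of dpy-13 into L4440 and transform HT115.
4. Repeat full and half strength alongside empty vector. Start with L4s at 20°C, since eri-1 is sterile at 25°C, and score their progeny as adults. Full strength should give obvious Dpy animals.

Discard the remaining plates and any stock made from that colony, and flag the well in the lab's library records if it proves wrong.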